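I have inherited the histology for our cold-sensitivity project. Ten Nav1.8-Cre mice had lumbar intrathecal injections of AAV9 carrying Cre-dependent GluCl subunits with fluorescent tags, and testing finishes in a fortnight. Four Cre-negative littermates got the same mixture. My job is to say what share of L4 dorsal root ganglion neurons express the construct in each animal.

Ordinarily I would immunostain the tag, but there may be so little protein per neuron that positives blend into background and I undercount. That warning rests on limited observation, which I can check by running both methods on neighbouring sections. My main count will come from amplified in situ hybridisation for tag mRNA, so I must order probes now. I will score at least 300 neurons per mouse and report the share exceeding the negative-control probe's mean intensity plus two standard deviations. The injected littermates, scored identically, will give me the leak.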